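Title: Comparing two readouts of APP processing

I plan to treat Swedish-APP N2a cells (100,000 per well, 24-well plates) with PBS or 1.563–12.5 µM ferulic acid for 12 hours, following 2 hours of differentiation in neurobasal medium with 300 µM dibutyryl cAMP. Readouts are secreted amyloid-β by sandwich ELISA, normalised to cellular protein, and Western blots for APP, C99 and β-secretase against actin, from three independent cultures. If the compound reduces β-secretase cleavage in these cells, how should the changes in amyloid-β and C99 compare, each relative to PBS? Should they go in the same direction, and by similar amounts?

Both readouts lie downstream of the same cut, but they record it differently. C99 is an intermediate, made by β-secretase and removed by γ-secretase and degradation, so your blot shows the pool at harvest. Secreted amyloid-β accumulates over the whole incubation. C99 turns over in roughly an hour or two, so 12 hours is ample for it to settle. A delay in drug action would dilute the ELISA effect somewhat: if production fell by 40% only after three hours, final C99 would be down about 40% and amyloid-β about 30%. Carrying over the differentiation medium would add roughly two hours of untreated secretion, so start treatment in fresh medium.

Saturation could also separate them. Swedish APP supplies abundant C99, and if γ-secretase were near capacity, C99 could fall considerably with little change in amyloid-β. At half saturation, for example, a 40% drop in C99 would give a 25% drop in amyloid-β production. However, secretion from Swedish-APP cells generally responds well to β-secretase inhibition, so I would expect a modest gap at most.

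Toxicity could lower amyloid-β too, but your top dose is only about 2.4 µg/mL, well below the hundreds of micromolar or more at which ferulic acid usually harms cultured cells. Protein normalisation corrects for modest cell loss, and total protein and full-length APP would reveal a general decline large enough to matter.

So yes, expect both to fall with dose, by broadly similar proportions relative to PBS, with C99 possibly falling a little further. A 30% fall in one and 40% in the other counts as agreement at Western blot precision. Full-length APP should hold steady or rise slightly, while β-secretase protein need not change if only its activity is inhibited. Falling amyloid-β with rising C99 would instead point towards γ-secretase inhibition.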